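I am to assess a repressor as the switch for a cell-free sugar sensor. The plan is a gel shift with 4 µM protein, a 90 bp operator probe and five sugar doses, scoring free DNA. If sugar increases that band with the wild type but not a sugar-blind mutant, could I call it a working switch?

I'd be assigning everything that disappears to one process, which overcounts if another contributes. Weighing a polyamine coating burned off nanotubes seems to have that weakness, as the coated tubes probably burn too.

My second contributor would be precipitated DNA. If sugar reduced it, I'd overestimate release and might build a sensor that never switches.

So I couldn't say yet. A ligand can prevent nonspecific precipitation while barely changing affinity, and the mutant would be blind to that as well. I'll measure the soluble complex separately from well and missing signal, using the DNA-only lane as my reference. Then I'll determine Kd in centrifuged samples with no sugar, saturating sugar and a nonbinding analogue, and require a rise clearly beyond both replicate error and the analogue's effect.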